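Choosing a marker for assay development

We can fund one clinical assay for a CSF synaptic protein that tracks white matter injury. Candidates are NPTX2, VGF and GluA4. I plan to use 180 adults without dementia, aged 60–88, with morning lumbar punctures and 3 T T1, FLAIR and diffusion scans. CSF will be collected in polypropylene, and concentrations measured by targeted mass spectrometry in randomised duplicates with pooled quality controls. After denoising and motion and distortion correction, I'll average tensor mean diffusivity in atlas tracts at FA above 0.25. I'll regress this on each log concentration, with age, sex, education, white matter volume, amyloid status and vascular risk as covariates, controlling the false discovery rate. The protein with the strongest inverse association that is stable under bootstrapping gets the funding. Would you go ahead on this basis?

I need to consider what sets a lumbar concentration besides synaptic health. These proteins leave neurons, mix into CSF, travel down the spinal canal and are cleared along the way. After collection they could stick to tubes or digest unevenly, but polypropylene, randomised duplicates and pooled controls address much of that, while morning sampling limits daily variation. I see no reason to change the laboratory work.

The earlier stretch worries me more. People differ in CSF volume and turnover, which can move many brain-derived proteins up or down together. Someone with enlarged ventricles may have low concentrations of all three candidates without proportionate synaptic loss. That same person has more fluid bordering the callosal and periventricular tracts. Free water diffuses roughly four times faster than water in white matter, so slight contamination raises mean diffusivity, and mixed voxels can still exceed an FA of 0.25. Fluid anatomy alone could therefore produce the inverse association being rewarded. Age and white matter volume capture this only partly, and bootstrapping would simply reproduce the bias.

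The threshold also discards relevant tissue. Injury lowers FA, so if the cutoff is applied to each person's scan, the worst voxels drop out of the average. The winner might then track fluid spaces better than it tracks damage. Amyloid and vascular risk are plausible confounders too, but both are already modelled.

I would go ahead with two changes before awarding the money. First, measure diffusivity in a fixed template mask, eroded away from each person's CSF boundaries and retaining FLAIR lesions regardless of individual FA. Second, require the winning association to survive adjustment for ventricular volume relative to head size and a prespecified, non-synaptic, brain-derived reference protein added to the same run. This could remove some real atrophy-related signal, so if nothing survives I would defer funding without declaring the proteins irrelevant. I am fairly confident the original ranking could mislead, though unsure by how much.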